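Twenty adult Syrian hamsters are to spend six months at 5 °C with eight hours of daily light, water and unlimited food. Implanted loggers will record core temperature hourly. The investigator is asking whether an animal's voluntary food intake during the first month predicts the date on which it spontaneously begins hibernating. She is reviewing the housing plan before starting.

Question 1. When is unlimited food a drawback?

It is a drawback when torpor is needed quickly. Well-fed hamsters take around three months, while gradual restriction after cold acclimation cuts this to about one.

Question 2. Does that concern apply here?

No. Spontaneous onset under voluntary feeding is her subject, and six months allows for it. Rationing would override both variables.

Question 3. What should she do?

She should proceed with free feeding and routine welfare checks, measure intake allowing for hoards, and relate it to first deep torpor, treating animals that never hibernate as censored observations.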